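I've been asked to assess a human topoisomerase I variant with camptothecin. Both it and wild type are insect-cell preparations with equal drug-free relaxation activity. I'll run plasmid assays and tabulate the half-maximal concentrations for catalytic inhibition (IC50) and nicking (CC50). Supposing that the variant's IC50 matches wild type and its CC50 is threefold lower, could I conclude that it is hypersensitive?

The usual objection would be damage during purification, but equal relaxation activity puts that aside.

What bothers me is that I'd be interpreting a relative quantity without inspecting what it is relative to. If the reference differs between samples, the number can suggest something that never happened. Plant biologists face a similar logic with hormone sensors read as one fluorescent protein over another. At the centre of the shoot tip, the ratio can dip even in a control that cannot respond to hormone, for unknown reasons, so signalling is overestimated.

My uninspected reference is each enzyme's maximal nicking. Reaching half of a tiny maximum at a low dose could still mean very little broken DNA. I might call a resistant enzyme hypersensitive.

Bacterial topoisomerase variants can do just this, keeping a normal IC50 and a lower CC50 while their cleavage plateau collapses. The arithmetic carries over to human enzymes, but whether this variant behaves so is only a suspicion. On those two numbers, I'd write "potency retained, sensitivity undetermined".

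To settle it, I'll titrate to saturation with matched enzyme and DNA, and quantify nicked plasmid as a percentage of input. I'll subtract each enzyme's own drug-free nicking and compare net plateaus across replicates. A markedly lower plateau would support resistance, whatever CC50 says.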